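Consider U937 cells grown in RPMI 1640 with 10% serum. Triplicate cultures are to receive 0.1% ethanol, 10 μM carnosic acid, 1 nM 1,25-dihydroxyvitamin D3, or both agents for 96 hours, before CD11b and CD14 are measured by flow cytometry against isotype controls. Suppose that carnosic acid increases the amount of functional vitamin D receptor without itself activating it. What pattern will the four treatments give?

The vitamin D receptor drives monocytic differentiation when it binds ligand and acts with RXR on target genes. At 1 nM, 1,25-dihydroxyvitamin D3 gives a submaximal response in U937 cells, so more receptor means more active complexes at the same dose. Extra receptor without ligand does little, and 10% serum supplies only picomolar active hormone.

Might toxicity distort the markers? Carnosic acid at 10 μM in serum-containing medium is a modest dose, more likely to slow growth than to kill many cells. Nonspecific staining of damaged cells would also appear in the isotype controls and with carnosic acid alone, so it would not mimic a specific, hormone-dependent rise.

The ethanol cultures will therefore show baseline CD11b and CD14, and carnosic acid alone will be at or near that baseline. The hormone alone will give a modest increase. Both agents together will give the highest percentage of positive cells and the brightest staining, with an increase greater than the sum of their separate effects.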